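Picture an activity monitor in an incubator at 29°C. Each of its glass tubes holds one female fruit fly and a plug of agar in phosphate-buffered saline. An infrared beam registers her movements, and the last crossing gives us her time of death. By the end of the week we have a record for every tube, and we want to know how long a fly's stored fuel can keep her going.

Call that last crossing an empty tank, and you may underestimate her reserves by days. Flies on this saline can die sooner than their fuel requires, however precisely you time it. Instead, plug the tubes with 2% agar containing the defined holidic diet's salts, trace metals and buffer at their usual concentrations, omitting everything else. Keep the plugs moist and allow for up to about ten days of recording. The evidence is still slim, so run saline tubes alongside, and measure triglyceride and glycogen near death before declaring the tank empty.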